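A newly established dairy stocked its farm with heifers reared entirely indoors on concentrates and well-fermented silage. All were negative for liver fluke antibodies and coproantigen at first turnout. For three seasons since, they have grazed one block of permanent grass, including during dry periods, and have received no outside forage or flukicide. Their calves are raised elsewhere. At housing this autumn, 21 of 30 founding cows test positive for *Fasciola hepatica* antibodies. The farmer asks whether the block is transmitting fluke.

Fluke antibodies arise after cattle swallow infective cysts on herbage, and become detectable about two to four weeks later. They can then persist while even a few flukes survive. This complicates interpretation when untreated cows grazed other land as heifers, because many may remain positive years after leaving the source.

These cows had no earlier grazing and tested negative when they entered the block. They have grazed nowhere else since. Their antibodies therefore reflect infection acquired there, and the ordinary reading is correct: the block has transmitted fluke. There is no need to construct an age profile or recruit another negative cohort before acting.

Proceed as follows.

1. Check that the assay controls passed and that results were classified using the kit's cutoff.

2. Report the proportion positive. Here, 21 divided by 30 gives 70% of sampled cows. State that transmission occurred at some time during the three seasons, since this sampling cannot identify which.

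3. Collect faeces in winter for coproantigen testing or egg counts to assess current infection. Coproantigen takes roughly six to eight weeks to appear and eggs take longer, so testing immediately at housing can miss autumn infections.

4. Inspect the block for wet hollows, ditch margins and leaking troughs. Fence off, repair or drain likely snail habitat where practical. Failure to find snails, particularly in dry weather, does not overturn the diagnosis.

5. Arrange treatment with the herd veterinarian, choosing a product permitted for the cows' stage of lactation and active against the fluke stages expected. Observe milk and meat withdrawal periods.

6. Follow the trend in bulk milk antibodies over subsequent seasons. Allow for a lag, because antibodies can take around six months to disappear after effective treatment.

Control on this farm should include the adult herd and its pasture.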